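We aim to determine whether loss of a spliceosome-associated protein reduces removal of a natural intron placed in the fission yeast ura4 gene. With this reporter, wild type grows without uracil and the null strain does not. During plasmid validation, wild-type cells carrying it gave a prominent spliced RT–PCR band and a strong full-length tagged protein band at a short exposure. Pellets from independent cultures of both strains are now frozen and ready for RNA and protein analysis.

The plate reporter will be used for both molecular assays. A separate, stronger construct is needed when wild type grows on so little spliced product that gels and blots cannot register a further drop. Here, validation already showed clear wild-type RNA and protein signals from this same plasmid, so a reduction will be visible and no additional constructs are required.

The strains will be processed in parallel. Endpoint RT–PCR will use primers flanking the intron, a cycle number below plateau and controls without reverse transcriptase. Spliced signal will be expressed as a fraction of spliced plus unspliced signal. Full-length protein will be measured on unsaturated exposures and normalized to total protein in the lane.

Each independent culture will count as one replicate, and differences between strains will be reported with confidence intervals beside the plate images. A lower spliced fraction together with less full-length protein will support a splicing defect. Strong, similar signals in both strains will be taken at face value and prompt a search for another cause of the growth difference.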